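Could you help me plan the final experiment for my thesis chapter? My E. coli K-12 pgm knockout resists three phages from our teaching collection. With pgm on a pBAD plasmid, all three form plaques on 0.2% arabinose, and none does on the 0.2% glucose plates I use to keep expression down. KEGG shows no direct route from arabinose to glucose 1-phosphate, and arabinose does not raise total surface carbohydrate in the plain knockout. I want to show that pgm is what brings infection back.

Your priority is to put the knockout carrying empty pBAD on arabinose. An inducing sugar can restore infection without the gene. Your map cannot exclude an unknown route, and your carbohydrate assay could miss enough receptor for plaques. Whether this happens in E. coli needs testing directly.

First, prepare the wild type, empty-vector knockout and complemented knockout on unsupplemented, arabinose and glucose agar. Glucose needs its own comparison because it can also alter infection.

Next, titer each phage on every lawn. Express each result as a fraction of the wild-type titer on matching agar.

Then look at the empty-vector knockout on arabinose, phage by phage. If it resists while the complemented strain is sensitive, you have your result. If it is partly sensitive, only the further increase belongs to pgm. If the two match, reclone with the native promoter.

Plaques without inducer also support complementation, provided the empty vector gives none, because pBAD can leak. Finally, try galactose and a few other sugars on the plain knockout to learn whether its resistance depends on the medium.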